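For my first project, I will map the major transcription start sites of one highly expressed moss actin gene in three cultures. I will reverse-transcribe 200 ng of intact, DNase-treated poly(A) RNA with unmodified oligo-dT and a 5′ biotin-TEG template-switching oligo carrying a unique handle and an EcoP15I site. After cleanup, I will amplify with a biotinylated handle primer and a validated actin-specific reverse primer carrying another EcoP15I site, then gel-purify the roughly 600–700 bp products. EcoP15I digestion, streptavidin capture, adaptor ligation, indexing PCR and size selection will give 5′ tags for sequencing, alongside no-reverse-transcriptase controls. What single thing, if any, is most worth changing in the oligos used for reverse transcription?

I'll start with the biotin on the template-switching oligo, since I later capture on streptavidin. Leftover oligo could occupy beads or bring unwanted material along, but cleanup and a 600–700 bp gel cut both come before capture, so very little should survive. The 5′ modification is also useful, because it discourages repeated template switching and the resulting handle concatemers. It shouldn't obstruct EcoP15I either, as the molecules I digest are PCR copies whose biotin comes from the handle primer.

Next, the switching oligo can act as a primer, or invade the growing cDNA at complementary sequences and create false 5′ ends. That would matter in a transcriptome-wide survey. Here, a product must also carry the actin primer site and fall within my size window, which excludes most such artefacts. Some truncations near the true start could pass, but with intact RNA and the enzyme's preference for switching at capped ends, they are unlikely to displace the major peaks.

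Unmodified oligo-dT can prime at internal A-rich stretches, but that changes where the cDNA begins, whereas I am reading where it ends. It carries no handle, so carryover gives it little opportunity to compete in my PCR. An actin message is also short enough for reverse transcriptase to reach the cap routinely. DNase treatment and the no-reverse-transcriptase controls cover genomic DNA.

The EcoP15I site is single-stranded DNA sequence at this stage and does nothing special until digestion, when the reverse primer supplies the second site the enzyme needs. I could add a molecular identifier, but 200 ng of poly(A) RNA contains on the order of a hundred billion messages, so an abundant actin transcript is far from a sampling bottleneck. Three cultures will show whether the peaks reproduce.

I see little risk from these oligos for mapping major start sites, so I'll leave them unchanged and go ahead.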